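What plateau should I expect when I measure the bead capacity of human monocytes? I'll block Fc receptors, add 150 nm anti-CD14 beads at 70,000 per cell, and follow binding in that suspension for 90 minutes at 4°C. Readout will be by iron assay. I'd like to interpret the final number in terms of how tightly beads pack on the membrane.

Fc-mediated sticking is the familiar problem with monocytes, and your blocking step addresses it.

Notice instead that you would be inferring a crowded surface from a reaction that is fed only once. Such a reaction also halts if a small, highly reactive share of the feed is used up, however much sluggish material remains.

Your beads may contain such a share, though this is unproven. Expect a few thousand per cell, potentially half of capacity or less, with about 95% still free. You would then attribute to crowding a limit that it didn't set. Geometry won't expose the mistake, since plausible packing estimates vary severalfold.

To find capacity, you have to replace the beads until loading no longer grows. After 30 minutes at 4°C, centrifuge at 300 × g for 10 minutes, discard the supernatant and add another 70,000 fresh beads per cell. Assay twice-washed samples across five rounds, beside antigen-negative controls. Loading will probably settle by the third, and only that final level belongs in a discussion of packing.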